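A fly researcher would naturally assume that a "brain driver", a genetic tool for controlling chosen neurons, acts only in the brain. If activation brings more sleep and then less, both phases get credited to brain cells. The second, however, probably arises from nerve cord neurons that the driver also labels. A tool's reputation for selectivity extends only as far as anyone has looked.

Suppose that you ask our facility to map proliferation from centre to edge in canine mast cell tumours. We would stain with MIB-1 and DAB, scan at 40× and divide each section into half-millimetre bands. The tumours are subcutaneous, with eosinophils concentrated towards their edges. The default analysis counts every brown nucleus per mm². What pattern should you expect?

The brown signal corresponds to the driver, and eosinophils to the overlooked cord neurons. Expect the outer bands to read too high if the eosinophils take colour, which could draw a growing rim around a uniformly cycling tumour.

Granulocytes in these tumours often do stain, weakly and nonspecifically, and expressing counts per area doesn't remove them. Because their signal is faint, ask us to grade intensity and map strong nuclei per mm². We start below 70, on a scale from 0 (darkest) to 255, and adjust on your outer bands until recognisable granulocytes are left out. This appears to reduce the bias, but reactive stromal cells can also label, so confirm any remaining rim with KIT and Ki-67 double staining.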